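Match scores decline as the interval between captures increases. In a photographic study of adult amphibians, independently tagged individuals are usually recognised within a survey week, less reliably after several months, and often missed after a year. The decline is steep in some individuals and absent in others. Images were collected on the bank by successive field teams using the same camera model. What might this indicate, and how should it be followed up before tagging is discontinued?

The likeliest explanation is that some individuals' markings really change, with spots growing, merging or fading. Changes in body condition or breeding colour could also contribute. Differences between teams are possible, but should affect most animals from a given session.

I'd follow up in this order:

1. Compare tagged animals' photographs by eye, including steep decliners and stable ones. Altered spots indicate pattern change, stretched spacing indicates growth or condition, and glare, shadows or mud point to technique.
2. Model scores against interval, size, sex, season and team, allowing each individual its own slope. Steady decline suggests pattern change, recovery in the same season suggests a cycle, and a step at handover suggests the team.
3. Have two teams independently photograph about 20 animals on one day. If scores fall between teams, standardise pose and lighting with a photo box. For frogs, also test holding them briefly under shallow, clean water to suppress gloss and skin shadows, with the hind legs drawn gently back by the ankles to show their markings consistently.
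4. If patterns change, match against every previous image, use the most stable body region and survey more often.
5. Test the revised method blind on tagged recaptures at least a year apart, estimating the miss rate for each interval.

Keep tagging for now, because missed matches bias survival downwards and abundance upwards. If appreciable errors remain, retain a tagged subset to model misidentification, or restrict photo identification to within-season work.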